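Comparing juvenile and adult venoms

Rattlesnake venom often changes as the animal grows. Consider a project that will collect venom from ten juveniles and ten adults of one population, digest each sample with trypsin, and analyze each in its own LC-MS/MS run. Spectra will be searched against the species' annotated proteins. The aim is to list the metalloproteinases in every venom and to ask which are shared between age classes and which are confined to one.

The customary requirement of two unique peptides can make different repertoires look alike. For one or more members of this family, venom from an animal lacking the gene still gives peptides assigned to that member alone. A few such matches do not demonstrate an intact protein, and presence must be judged by comparison across samples.

Begin with controls for each target. Run a strong positive, the routine washes, and a known negative that contains the related metalloproteinases. Search all files alike, without match-between-runs. Where the negative is free of unique peptides, conventional criteria may suffice. Where it is not, its signal defines the background.

Next, establish the scorable sequence by discarding residues in stretches shared with relatives or never seen in any sample. For each venom, calculate:

Coverage = scorable residues detected / total scorable residues.

Beside this, tabulate counts or intensities for the same peptides in every animal. This comparison decides the call. Clear positives combine nearly complete coverage with far greater abundance. A negative may cover almost half of the scorable part of the metalloproteinase domain, which looks persuasive until its low counts are set beside a positive's. Accept presence only well above background, and treat fragmentary coverage at trace abundance as probable absence.

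Then examine an abundant family member expected at both ages. If it too is poorly covered, suspect the loading or the run and repeat the sample.

Finally, confirm representative and borderline calls with DNA, full-length transcripts or a specific antibody. The peptide pattern cannot distinguish absence from very low expression, and a juvenile may carry a gene that it barely uses.

Coverage ceases to discriminate if positives and negatives are pooled in a tandem mass tag batch. That design requires intensity comparisons with known negatives in the batch, followed by independent confirmation. For these twenty venoms, retain individual runs and report a protein as age-associated when clear positives concentrate in one age class.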